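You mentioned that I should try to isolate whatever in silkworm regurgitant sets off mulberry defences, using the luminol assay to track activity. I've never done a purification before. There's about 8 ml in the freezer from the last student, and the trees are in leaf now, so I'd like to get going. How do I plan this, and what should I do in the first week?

Spend the first week making the assay reliable and learning what kind of molecule you're chasing. Thaw the regurgitant once on ice, spin it and freeze small aliquots, reserving 6 ml for purification.

First, test dilutions from 1:10 to 1:1,000 on leaf discs rested overnight, eight per treatment, reading for five hours. Include water, chitin, and chitin plus regurgitant. Some regurgitants quench luminol enough to hide a burst even when dilute, so check yours against water in leafless wells with 2 µM peroxide. If it quenches, try dialysing some (3.5 kDa cut-off), recheck, and apply the retained fraction at 1:100. Small elicitors escape too, so test the outside liquid by defence gene expression.

Then compare activity after boiling, protease treatment, a 3 kDa filter and a C18 cartridge, with matching blanks and peroxide checks. Small molecules retained on C18 suggest methanol steps followed by HPLC, while a protein suggests ion exchange. Remove solvent before assaying, keep some of every fraction, and recombine them if activity vanishes.

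Start rearing silkworms now, because identification will probably take more than 8 ml. If the old stock is inactive, try fresh.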